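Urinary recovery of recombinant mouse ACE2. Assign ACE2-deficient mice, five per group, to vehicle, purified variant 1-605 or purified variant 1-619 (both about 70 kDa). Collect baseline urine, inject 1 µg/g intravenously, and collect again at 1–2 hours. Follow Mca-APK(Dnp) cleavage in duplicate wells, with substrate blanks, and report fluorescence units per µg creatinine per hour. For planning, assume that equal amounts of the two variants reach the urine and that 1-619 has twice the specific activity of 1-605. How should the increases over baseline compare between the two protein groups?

The cleavage rate is proportional to the amount of enzyme multiplied by its specific activity, as long as the assay measures initial rates. The two variants have nearly the same mass, and equal urinary delivery is assumed, so restricted filtration at 70 kDa and tubular uptake affect the size of both signals without changing their ratio.

The assay is simplest with purified enzyme in clear buffer, where only ACE2 cuts the substrate. Urine contains other peptidases, and Mca-APK(Dnp) is not perfectly selective. However, ACE2-deficient mice contribute no endogenous ACE2, baseline subtraction removes steady background cleavage, and the vehicle group reveals changes caused by injection or collection. Other enzymes would distort the comparison only if their activity rose appreciably in response to the proteins, which is unlikely within two hours. Wells containing the inhibitor MLN-4760 could confirm the attribution.

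The method also relies on suitable pH, intact catalytic zinc and little absorption of the excitation or emitted light. Concentrated mouse urine can depress the signal, but a small volume diluted in assay buffer limits this, and both variants have the same catalytic site and release the same fluorophore. Erasing the difference would require about twice as much suppression in one group, for which there is no evident cause. Creatinine normalisation likewise corrects for urine concentration similarly in both groups. Substrate depletion could compress the ratio, but it would be visible as curvature and is avoided by using the early linear slopes.

The increase over baseline should therefore be about twice as large with 1-619 as with 1-605, in fluorescence units per µg creatinine per hour, while vehicle should show little change. That difference would reflect specific activity at equal protein recovery. Dividing each increase by the corresponding variant's specific activity should give approximately equal amounts of enzyme per µg creatinine.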